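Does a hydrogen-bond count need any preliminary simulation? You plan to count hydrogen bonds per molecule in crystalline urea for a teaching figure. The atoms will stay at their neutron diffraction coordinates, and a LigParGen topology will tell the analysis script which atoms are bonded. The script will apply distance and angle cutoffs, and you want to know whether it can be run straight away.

No simulation is needed. Trouble with LigParGen's urea arises when its parameters drive crystal or solution dynamics, where it behaves differently from tabulated OPLS-AA. Here the coordinates are experimental and the topology provides only connectivity, so no force field term can affect the count.

Confirm that the atom order matches between files, and include periodic neighbors. Apply stated cutoffs, such as a donor–acceptor distance below 3.5 Å and a donor–hydrogen–acceptor angle above 130°. Report donated and accepted bonds separately. Keep the topology and run the script.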